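A parasite vacuole can lose much of its coat of host defence proteins and still be scored as coated. Strong interferon induction further conceals the action of a kinase that reduces coating, possibly by supplying more target than the kinase can handle.

A phage plaque is similarly easy to earn. Bacterial defences may reduce multiplication while hardly lowering the number of cleared spots, probably because fewer progeny still make a spot. Both assays can give a depleted process a full score, on every repeat.

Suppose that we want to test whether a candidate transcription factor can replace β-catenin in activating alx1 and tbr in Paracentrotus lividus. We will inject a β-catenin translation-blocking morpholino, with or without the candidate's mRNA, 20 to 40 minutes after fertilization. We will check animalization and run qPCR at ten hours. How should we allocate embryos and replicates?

A rescue needs a readout that falls in the first place. Here, protein made before injection resembles the thin coat that still scores positive. Expression will probably stay high with morpholino alone, leaving nothing to rescue, and extra replicates won't help. The vacuole assay calls for less inducer, but ours calls for an earlier block.

These genes require β-catenin, yet about 20 minutes of translation activates them to roughly control qPCR levels, even in embryos that become animalized.

1. Divide each female's eggs among control, morpholino, mRNA and combined treatments.
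2. Inject all groups before fertilization.
3. In a pilot, confirm by qPCR that morpholino alone removes alx1 and tbr expression, whatever the morphology.
4. Use the pilot's variability to choose the number of crosses, and measure rescue against egg-injected, morpholino-only siblings.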